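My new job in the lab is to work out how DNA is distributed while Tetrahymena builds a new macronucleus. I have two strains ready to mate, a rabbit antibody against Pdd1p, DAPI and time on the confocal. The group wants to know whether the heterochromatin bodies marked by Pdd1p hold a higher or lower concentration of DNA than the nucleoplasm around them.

The choice of DNA label will decide my answer. These bodies are weak in DAPI but very bright with an anti-DNA antibody, and germline-limited DNA collects in them. Most likely they concentrate DNA that binds DAPI poorly, so DAPI alone would point me the wrong way. There is no established correction factor or known cause. I can't just blame AT preference or trust an intercalator without comparing it with the antibody.

1. I'll fix at about 12–14 hours after mixing and select cells with distinct Pdd1p foci. A short time course will refine this, as the bodies are mostly gone by 15–18 hours.
2. My main label will be a mouse antibody that binds double-stranded DNA independently of sequence. I'll add rabbit anti-Pdd1p and retain DAPI for comparison.
3. I'll vary antibody concentration and permeabilization until the contrast settles. Rim-only staining would make me suspect incomplete penetration.
4. I'll trace bodies in single confocal sections using only Pdd1p. Any nuclear mask made from DAPI needs its holes filled, or I could lose the very regions I want.
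5. For each DNA label, on identical regions, I'll compute R = (body mean − background) / (nucleoplasm mean − background). I expect the antibody above 1 and DAPI below 1, and I'll present both.
6. I'll verify that the antibody signal disappears with DNase and survives RNase. A slide lacking the anti-DNA antibody will reveal bleed-through or cross-reaction from the Pdd1p stain.
7. On parallel slides I'll do fluorescence in situ hybridization for a repeated eliminated element, then immunostain Pdd1p. Overlap will place that DNA in the bodies without telling me total DNA or whether it has been excised.

The underlying evidence is qualitative, and this isn't a validated assay. Accessibility and DNA conformation also affect antibody binding, so I won't present R as an absolute concentration.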